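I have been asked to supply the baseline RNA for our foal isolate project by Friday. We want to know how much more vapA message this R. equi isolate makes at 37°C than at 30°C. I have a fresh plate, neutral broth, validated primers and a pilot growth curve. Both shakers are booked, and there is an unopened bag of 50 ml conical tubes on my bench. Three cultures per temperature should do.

I must grow everything in glass, beginning with tonight's starters. Those conicals are polypropylene, which can activate vapA even at 30°C and make a response of a couple of hundredfold look like threefold. Tight replicates would not reassure me, since they could all share the bias, and another bag might behave differently.

The evidence is from a single laboratory, so I cannot predict these particular tubes. Before ever using them, I would need several from that lot to match glass at 30°C within replicate variation, with matching fill and agitation.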